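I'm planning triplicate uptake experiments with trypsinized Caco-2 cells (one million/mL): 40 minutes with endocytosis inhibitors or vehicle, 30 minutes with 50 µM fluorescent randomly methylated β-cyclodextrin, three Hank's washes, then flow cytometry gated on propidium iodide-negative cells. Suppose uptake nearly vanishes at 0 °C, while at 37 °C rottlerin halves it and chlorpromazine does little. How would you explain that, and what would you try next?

Let's start with the molecule. A labelled cyclodextrin is large and hydrophilic, so we expect little diffusion through membranes. Near-zero signal in the cold argues against simple surface sticking or poor washing, and propidium iodide excludes leaky cells. At 50 µM, we also expect little cholesterol extraction. That leaves vesicular uptake as the natural explanation.

Now suppose we named the route macropinocytosis and proved wrong. Where would we have slipped? The likeliest place is rottlerin, which inhibits fluid-phase uptake but also uncouples mitochondria. An ATP-depleted cell can still exclude propidium iodide, so our gate would miss this. ATP would have to fall substantially to halve uptake, which is plausible without glucose and less so in ordinary glucose-containing Hank's. Either way, the uptake would still be endocytic, and only the name of the route would be in doubt.

We could also be misled if chlorpromazine simply failed to work at the chosen dose. Clathrin vesicles do carry some fluid, so a minor contribution could go unnoticed. But we have no obvious receptor to concentrate cyclodextrin in coated pits, so a small effect is what we would expect anyway.

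We would therefore read this as temperature-dependent, probably fluid-phase endocytosis, with macropinocytosis the leading candidate and little evidence for clathrin. The halving doesn't mean that exactly half uses that route. Next we would run fluorescent 70 kDa dextran and transferrin through the same treatments to check what each inhibitor blocks, and measure ATP after rottlerin. We would add EIPA or an actin inhibitor as an independent test. Finally, we would look for cyclodextrin in dextran-positive vesicles by live confocal imaging, including in attached monolayers, since that is the state relevant to intestinal uptake.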